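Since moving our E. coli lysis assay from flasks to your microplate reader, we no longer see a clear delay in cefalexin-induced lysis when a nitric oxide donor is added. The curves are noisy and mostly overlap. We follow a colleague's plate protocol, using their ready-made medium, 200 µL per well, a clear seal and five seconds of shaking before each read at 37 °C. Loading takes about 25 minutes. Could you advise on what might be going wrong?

Check the medium's recipe first, as it could remove most of the effect, while the seal and loading time could explain the noise.

1. The medium may be richer than yours. NO appears to protect by inhibiting respiration and lowering the proton motive force, and cells in rich broth may retain enough to lyse anyway. Its pH also affects donor release. Go back to your flask medium.
2. The wells are probably short of oxygen, so even controls respire and grow poorly. Use 100 to 150 µL, a lid and continuous shaking between reads.
3. Loading takes too long. Cells cool, and a fast donor may be largely spent before the first read. Load cells into a warm plate, let them resume growth in the reader, then add donor and cefalexin by multichannel at your usual interval.
4. The seal may be fogging. Look for droplets and bubbles after a run, prewarm the lid and fill the outer wells with water. Keep donor wells away from controls, since NO can cross between them.

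One plate should narrow it down. With the new handling, compare both media in triplicate with no additions, donor, cefalexin and both, alongside a flask from the same culture. Include a nonlethal dose of the uncoupler CCCP (try 50 µM), with and without cefalexin, as a positive control. A delay only in your medium implicates the recipe, while a delay in both points to handling. If only the flask works, treat in flasks and read samples in the plate. If that fails too, replace the donor, and try cells grown in minimal salts with 0.4% glucose before raising the dose.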